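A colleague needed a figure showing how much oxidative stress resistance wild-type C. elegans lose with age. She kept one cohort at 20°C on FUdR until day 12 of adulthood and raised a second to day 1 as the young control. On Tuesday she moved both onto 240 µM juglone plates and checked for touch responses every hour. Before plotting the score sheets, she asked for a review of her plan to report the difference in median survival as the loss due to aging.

These two ages cannot measure that loss, because resistance can rise before it falls. On acute juglone, survival can peak near day 3, and day 1 adults can die sooner than day 12 adults. Her figure could suggest that aging protects worms while missing the whole decline. The most valuable change is to add the ages in between.

1. Sample days 1, 3, 5, 8 and 12. Record hours since the final molt, since resistance can already be higher on day 2.
2. Stagger the cohorts so that all meet one fresh plate batch together. Score hourly, using at least three biological replicates of twenty worms per age.
3. Use 25 µM FUdR from adulthood to prevent internal hatching, which selectively kills reproductive adults.
4. Plot median survival against age and find the peak. For each later age, calculate fractional loss as (peak median − later median) / peak median. Report any early rise separately.
5. Test the same ages on 2–4 mM paraquat, scored daily, and at 37°C on plates, which requires no uptake. Paraquat resistance may also peak on day 3, without the unusual day 1 sensitivity, and heat should favor early adults over old ones. Treat a reversal seen only on juglone as specific to that assay.
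6. Repeat the early juglone and heat comparisons without FUdR, which can itself improve heat survival.
7. Rerun any surprising ranking before explaining it. Pumping rates and dye permeability can help assess exposure. Young adults feed faster and might take in more juglone, but this is untested. Defenses may also strengthen, since an early rise in peroxide resistance can persist when feeding is impaired.

The juglone reversal rests on one laboratory's work, and labs disagree about whether resistance rises after day 1. She should pilot her own dose and staging before committing to the full series.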